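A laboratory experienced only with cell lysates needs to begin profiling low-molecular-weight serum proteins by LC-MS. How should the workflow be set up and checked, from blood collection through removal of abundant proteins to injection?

Start with acetonitrile precipitation and tryptic digestion, practising on pooled serum. Unlike lysate, serum contains 60 to 80 mg/mL protein, over half of it albumin.

- Standardise collection, because clotting generates peptides. Use one tube type, clot for 30 to 60 minutes, spin at 1,500 to 2,000 g for 10 minutes and store aliquots at −80 °C. Record haemolysis and handle as potentially infectious.
- Mix 50 µL serum with 100 µL water and 225 µL acetonitrile, giving 60%. Avoid PBS or lysis buffer, since salt can bring small proteins down too and urea may keep albumin dissolved. After 30 minutes, spin at 14,000 g for 10 minutes and dry a fixed volume of supernatant.
- Redissolve, reduce, alkylate, digest and desalt as for lysates. Measure peptide yield, then inject about 500 ng on a 60-minute nanoflow gradient, preferably using DIA.
- Randomise samples, including process blanks and a pooled QC every ten injections.

Before using study samples, check albumin removal by gel and prepare five replicates on three days, aiming for median CVs below 20%. Compare intact small proteins spiked before and after precipitation, since a clean gel can conceal heavy losses.

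If recovery is poor, first use more water, still at 60% acetonitrile, to dilute the serum's own salt. Then try 55% or an acidified diluent to release carrier-bound proteins, though either may leave more albumin. Immunodepletion is gentler, though dearer, and better if larger proteins also matter. For native peptides, omit digestion and search without enzyme specificity.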